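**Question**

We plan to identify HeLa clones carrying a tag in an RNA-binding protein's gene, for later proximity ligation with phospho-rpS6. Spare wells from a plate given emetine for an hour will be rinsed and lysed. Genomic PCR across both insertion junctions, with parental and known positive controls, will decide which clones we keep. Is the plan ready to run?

**Model answer**

The cells receive a strong inhibitor while alive, so they may respond before sampling. This misleads an experiment when the response can change its readout.

Dot counts would be vulnerable. Emetine, like an hour of cycloheximide at 200 µg/ml, can reduce a regulator's proximity signal with ribosomes, probably by altering translation, since eIF2α phosphorylation rises too. That assay calls for mild cycloheximide, at 100 µg/ml for 15 minutes.

These clones, however, are judged by their DNA. The protein may well leave the ribosomes, but its departure cannot add or remove a genomic insertion. The plan is ready: lyse the wells, run the PCR and keep clones with both expected junctions.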